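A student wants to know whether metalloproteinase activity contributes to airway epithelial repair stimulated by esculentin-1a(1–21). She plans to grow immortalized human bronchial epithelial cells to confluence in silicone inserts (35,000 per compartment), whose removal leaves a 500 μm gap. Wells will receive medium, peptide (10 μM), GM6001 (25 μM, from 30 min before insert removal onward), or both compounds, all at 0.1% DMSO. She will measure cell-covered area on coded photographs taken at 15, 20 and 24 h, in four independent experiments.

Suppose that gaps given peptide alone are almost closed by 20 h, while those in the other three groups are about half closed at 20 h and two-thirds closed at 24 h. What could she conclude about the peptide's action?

We have two comparisons to draw. Without GM6001, the peptide takes closure at 20 h from about half to nearly complete. With GM6001, it adds nothing. DMSO and insert removal are the same throughout, so neither explains that difference.

Could a day in 25 μM GM6001 simply be killing cells? To erase the peptide's effect, toxicity would have to roughly halve the rate of coverage. Damage on that scale should also show with inhibitor alone, yet those wells match medium at both 20 and 24 h. The baseline is also moving, from half to two-thirds closed, so we had room to see a slowdown.

That control would not cover toxicity arising only when both compounds are present, which is conceivable with a membrane-active peptide. However, the injury would have to bring closure down to just the control level at 20 h and then let the cells advance at the control rate for another four hours. We would expect a dying sheet to fall further behind or retract. A viability stain could check this, but loss of the stimulated component explains the pattern much more simply.

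She can therefore conclude that the peptide's acceleration of gap closure depends on GM6001-sensitive metalloproteinase activity, while basal closure does not detectably need it under these conditions. Because GM6001 inhibits many MMPs and ADAMs, the result does not identify the enzyme or show that the peptide directly activates it, and covered area alone does not separate migration from proliferation.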